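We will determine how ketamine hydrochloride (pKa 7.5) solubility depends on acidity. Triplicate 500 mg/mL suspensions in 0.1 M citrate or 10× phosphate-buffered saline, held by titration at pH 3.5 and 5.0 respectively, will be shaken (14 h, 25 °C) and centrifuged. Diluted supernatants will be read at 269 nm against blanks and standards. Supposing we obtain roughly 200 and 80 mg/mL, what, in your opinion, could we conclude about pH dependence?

I start from what the shake-flask pH profile was built for: sparingly soluble compounds, where ionisation controls solubility and buffer ions are largely spectators. Ketamine hydrochloride is a very soluble salt, and it is over 99.6% protonated at both pH values. If the excess solid remains the hydrochloride, saturation depends on the product of protonated ketamine and chloride activities, with little dependence on pH.

That makes me look at the buffers. Citrate supplies no chloride, whereas 10× PBS supplies about 1.4 M. Is that enough to matter? At 274 g/mol, 200 mg/mL is 0.73 M, giving an apparent solubility product of 0.53 M². Solving s(s + 1.4) = 0.53 gives 0.31 M, or about 85 mg/mL. This is rough because it ignores activity coefficients, but it accounts for essentially the whole drop.

Could free base be precipitating at pH 5.0 instead? Its intrinsic solubility would have to be only about 0.2 mg/mL to impose that ceiling. I would check the pellet by powder diffraction, but added chloride already explains the result without a second solid.

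I would therefore conclude nothing about pH dependence from these numbers. They most likely reflect the common-ion effect, with a nearly flat true profile between pH 3.5 and 5.0. I would repeat both pH values in citrate, measuring final pH and chloride, and add a pH 3.5 sample containing 1.4 M NaCl. I expect roughly 200 mg/mL in both citrate samples and something near 80 mg/mL with added salt.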